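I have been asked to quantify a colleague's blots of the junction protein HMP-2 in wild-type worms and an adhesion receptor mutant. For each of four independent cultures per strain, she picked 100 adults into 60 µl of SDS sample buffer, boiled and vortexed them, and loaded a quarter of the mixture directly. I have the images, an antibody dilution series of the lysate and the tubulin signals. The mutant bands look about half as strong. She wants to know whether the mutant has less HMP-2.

These worms went from hot SDS straight onto the gel, with nothing spun out along the way. That matters for a junction protein. Had she homogenized without detergent and cleared the debris, even at low speed, a different share of HMP-2 might have sedimented in each strain and imitated a twofold loss. I would then have needed uncleared lysate and volume-matched pellets before saying anything about amount.

Here there is no discarded fraction. Junctional and cytoplasmic HMP-2 are in the same lane, so moving from one pool to the other would not weaken the band. Her samples already measure the total, and I have no reason to request a fractionation.

I will do the ordinary analysis. I will subtract background, use the dilution series to confirm that the bands are in the linear range, and divide HMP-2 by tubulin. Then I will report the mutant-to-wild-type ratio with a confidence interval, treating each culture as one replicate. If the numbers bear out the images, I will tell her that the mutant has less HMP-2.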